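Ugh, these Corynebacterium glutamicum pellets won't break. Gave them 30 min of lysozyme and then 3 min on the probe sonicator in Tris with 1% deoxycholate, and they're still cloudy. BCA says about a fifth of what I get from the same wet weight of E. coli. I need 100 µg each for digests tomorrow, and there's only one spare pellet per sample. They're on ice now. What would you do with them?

Bead beat the suspensions you already have, and keep the spares frozen. The mycolic acid layer and tough wall of C. glutamicum resist lysozyme and brief sonication, so most of your protein is probably still in intact cells.

1. Check the total yield first. Spin a small aliquot and assay the supernatant against a blank containing the same lysozyme, which BCA also counts. A fifth of an E. coli yield may already exceed 100 µg, though I'd still beat them because partial lysis can bias the comparison.

2. Transfer each whole suspension to a 2 mL screw-cap tube, using 0.5 to 1 mL of sample and about half that volume of 0.1 mm zirconia or glass beads.

3. Run six cycles of 30 to 45 seconds at about 6 m/s, with two minutes on ice between cycles. Try one sample first, assaying after four, six and eight cycles, then treat them all at the point where yield levels off.

4. Heat at 95 °C for 5 to 10 minutes to finish solubilizing and stop proteases. Keep the pH around 8.5, since deoxycholate can gel near neutrality and precipitates in acid.

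5. Spin at 16,000 g for 10 minutes and repeat the BCA before adding reductant. Rinsing the beads with a little buffer recovers trapped lysate. Judge success by yield, as wall debris stays cloudy even after good lysis.

Without a bead beater, vortex with beads at full speed for ten one-minute rounds, cooling between them. Without beads, heat first and then sonicate for 10 to 15 minutes of total on-time, pulsed on ice and avoiding foam.

If yield is still short, boil and mechanically disrupt the spares in 4% SDS with Tris, skipping lysozyme, then clean up by SP3 or S-Trap. Use the same route for every sample. And unless you're enriching or fractionating, digesting 20 µg each tomorrow will give you plenty for LC-MS.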